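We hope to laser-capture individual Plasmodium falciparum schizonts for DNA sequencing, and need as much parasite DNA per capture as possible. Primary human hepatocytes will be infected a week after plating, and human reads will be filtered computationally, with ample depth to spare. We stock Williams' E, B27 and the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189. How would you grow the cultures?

Reply: Host DNA contamination would be the usual concern, but your filtering and spare depth deal with it. Think instead about having supplies tailored to one partner in a system when you will harvest the other. What suits the first need not suit the second, and piling up helpful treatments does not necessarily pile up their benefits.

Your five compounds jointly keep hepatocytes differentiated, but schizonts grow no better than with B27 alone, and are probably scarcer and smaller. Why remains an open question. You could end up with fewer targets and blame thin libraries on the capture.

Although three of the five help individually, neither their record nor the host's state predicts the combination, so judge each by the parasite trait you need. For DNA content, that points to IWP2. Add it alone at 0.5 µM to serum-free Williams' E with B27 from the day after plating, renewing it daily and after the three-hour inoculation. Before capturing, compare schizont area and DAPI signal with base-medium wells on days five and seven. Expect more DNA per schizont, though not reliably more schizonts.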